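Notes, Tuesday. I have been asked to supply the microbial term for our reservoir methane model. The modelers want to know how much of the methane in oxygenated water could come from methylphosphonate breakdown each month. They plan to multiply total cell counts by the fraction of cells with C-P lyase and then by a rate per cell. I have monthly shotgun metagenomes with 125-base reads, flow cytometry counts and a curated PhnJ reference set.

Any error in my fraction passes straight into their flux. These reads cover about 40 amino acids, so fragments of other proteins could pass as PhnJ despite good references. I could be tenfold high and even reverse the seasonal pattern. I need its obligate partners as witnesses.

I will search phnI, phnJ and phnM separately, after confirming co-occurrence and copy numbers in reference genomes. For each, I will divide hits by gene length and mean copies per carrier, then by the mean hits per length of several universal single-copy genes.

The three fractions should match each month, within counting error and single-copy scatter. They should also come from the same lineages and rise and fall together. Two out of three will not do, since two genes can share a background.

If one runs high, I will search its reads against a general protein database and recalculate using lineages found for all three. If the gap survives, the modelers get every estimate, with the lower, taxonomically plausible one marked provisional, because sparse references can undercount. Even agreement gives only genetic potential, so the flux still needs rate measurements.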